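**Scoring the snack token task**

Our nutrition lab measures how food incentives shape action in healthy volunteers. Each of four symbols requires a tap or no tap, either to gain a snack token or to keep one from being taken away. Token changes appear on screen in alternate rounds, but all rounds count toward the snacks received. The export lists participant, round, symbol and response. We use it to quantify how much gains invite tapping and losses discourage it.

Half the rounds hide outcomes, which can itself enlarge measured Pavlovian bias. A pooled score could wrongly credit that increase to food motivation.

1. Separate visible and hidden rounds. Anticipate a higher score in hidden ones, because tapping tends to drop mostly for loss symbols. Roughly 1.4 times the visible score is a provisional guide, and it may not carry over to snacks.
2. Calculate (go-to-win − go-to-avoid) + (nogo-to-avoid − nogo-to-win) from each volunteer's accuracies in each round. Total percent correct cannot substitute, since it may climb as bias grows.
3. Graph all four conditions by round type. This reveals whether missed avoidance taps, better withholding under threat, or both drive the score.
4. Fit a mixed model of accuracy crossing action, valence, round type and centered round number, since hidden rounds may differ in practice. The action × valence × round type term tests the change. Give it a participant slope if estimable.
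5. Repeat with logistic regression on single trials, because ceilings can distort percentage differences.
6. Report both diminished perceived control and increased caution as candidate causes, because the score cannot separate them.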